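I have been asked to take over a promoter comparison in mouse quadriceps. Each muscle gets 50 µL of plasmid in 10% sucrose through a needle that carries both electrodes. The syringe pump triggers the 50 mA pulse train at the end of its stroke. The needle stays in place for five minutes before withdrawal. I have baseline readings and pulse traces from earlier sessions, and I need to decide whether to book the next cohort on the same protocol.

I should keep the protocol and book the cohort. Five minutes would matter if they fell between the sucrose injection and the pulses, because muscle conductance recovers over that interval, removing the extra field at constant current and reducing expression. Here the pump fires the stimulator as the injection finishes, while conductance is still low. The needle rests only after the field has been delivered, so recovery during that time costs nothing. I will use identical settings for every promoter, log voltage and current as usual, and compare expression directly.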